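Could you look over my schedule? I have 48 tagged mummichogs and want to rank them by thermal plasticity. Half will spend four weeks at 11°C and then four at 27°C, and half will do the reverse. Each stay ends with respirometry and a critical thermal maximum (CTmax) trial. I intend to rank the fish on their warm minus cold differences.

Run every fish cold first, with constant-temperature controls to reveal time and retesting effects. Warm acclimation and testing can leave CTmax about 1°C higher, and metabolism lower, even after a month of cold, whereas cold history appears not to affect warm readings. Your ranking would partly reflect schedule, and averaging both orders only halves the mean bias.

If you keep both, allow six to eight weeks for cooling acclimation, estimate the order difference separately at each temperature, and rank within orders. These precautions are untested, so check that cold values plateau in spare fish.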